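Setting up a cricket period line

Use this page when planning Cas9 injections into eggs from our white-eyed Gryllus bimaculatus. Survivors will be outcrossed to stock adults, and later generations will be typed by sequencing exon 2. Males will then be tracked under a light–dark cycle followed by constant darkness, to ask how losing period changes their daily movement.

Confirm two intact copies in founder stock, mates and controls before pairing. One white-eyed colony has a natural period null deletion, and its frequency is not established. Homozygotes pass for failed PCRs, and carriers should yield wild-type sequence.

1. Amplify exons 1, 2 and 3 beside an unlinked amplicon and known wild-type DNA, repeating if either control fails. Separate animals lacking only exons 2 and 3 for confirmation. This catches homozygotes only.
2. Accept target sequence from uninjected animals with two alleles there, or with both parents verified for sequence and copy number across the gene. Injected animals don't qualify, because mosaicism can imitate two alleles.
3. Give everyone else replicate exon 2 qPCR on leg DNA against a single-copy autosomal reference, to find hidden carriers. Calibrate with an uninjected animal showing two exon 2 alleles. Validate on our equipment, since the assay's accuracy here has yet to be shown.
4. Keep ratios near 1 and repeat doubtful ones. Near 0.5 or zero, test exon 3 to rule out primer mismatch, and withdraw confirmed animals. Null controls would shrink the knockout effect.
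5. If the deletion turns up, try breeding exclusively from two-copy crickets first. Count copies again in their offspring and in apparent edited homozygotes, and record only verified males.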